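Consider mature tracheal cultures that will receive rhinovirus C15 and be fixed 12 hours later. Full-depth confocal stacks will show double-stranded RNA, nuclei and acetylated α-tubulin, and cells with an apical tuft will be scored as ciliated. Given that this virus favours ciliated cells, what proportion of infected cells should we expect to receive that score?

Tufts lying outside the focal plane are no great worry, because the stacks span the epithelium. But identity is being read after an insult, from a feature that the insult may change. Cells that respond most strongly can then cease to look like their own kind. Brain microglia that develop without a certain actin regulator illustrate this: for reasons unproven, some lose much of the surface protein used to select them.

Expect, then, that the tufted proportion may fall well short of the true ciliated proportion, falsely suggesting another host cell. No dependable figure can be given, and results differ among laboratories.

At 12 hours, infected ciliated cells can have tubulin dispersed through the cytoplasm while still expressing the transcription factor FOXJ1. Add that stain, match each viral signal to its nucleus, and count FOXJ1-positive cells as ciliated, noting tufts separately. Calculate each donor's fraction both ways to measure the shortfall. Since immature cells also express FOXJ1, check that untufted positives are more frequent among infected cells than among their neighbours or in mock cultures.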